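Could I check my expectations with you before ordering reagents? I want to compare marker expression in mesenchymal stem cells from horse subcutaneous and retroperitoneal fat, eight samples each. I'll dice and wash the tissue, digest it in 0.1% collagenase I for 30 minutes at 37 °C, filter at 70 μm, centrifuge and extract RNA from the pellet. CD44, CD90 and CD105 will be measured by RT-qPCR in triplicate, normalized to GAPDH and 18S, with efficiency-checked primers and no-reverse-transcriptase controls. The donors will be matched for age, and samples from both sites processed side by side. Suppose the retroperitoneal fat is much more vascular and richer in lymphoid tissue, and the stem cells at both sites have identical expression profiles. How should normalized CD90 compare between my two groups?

Let's start with what the qPCR responds to: CD90 transcripts divided by reference transcripts, summed over every cell in the tube. Our pellet comes straight from the digest, with no plating or sorting, so it is the whole stromal vascular fraction. The stem cells are probably a minority among endothelium, mural cells, fibroblasts, macrophages and lymphocytes, and all of these contribute GAPDH and 18S.

Now we make the stem cells identical and add vessels and lymphoid tissue to one side. As a rough illustration, if CD90-rich stromal cells supply 40% of the subcutaneous RNA and 20% of the retroperitoneal RNA, normalized CD90 halves with no change in any cell. Small lymphocytes carry little RNA each, but lymphoid tissue releases them in large numbers, so a shift of that size is plausible. Our primer checks, no-reverse-transcriptase controls and side-by-side processing would all look fine.

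Could the extra cells make up the difference with their own CD90? Pericytes, some endothelium and, depending on species, T cells express it. To cancel the dilution, though, the added cells would need to average as much CD90 per unit of RNA as the original stromal-rich pellet. That seems unlikely for a mainly endothelial and lymphoid addition, although it makes the size of the drop uncertain.

So we should expect normalized CD90 to be lower in the retroperitoneal group, even with identical stem cells. CD105 could rise with the endothelium, and CD44 will partly track leukocytes, mimicking a distinct stem cell phenotype. To compare the stem cells themselves, we should sort a CD45-negative, CD31-negative stromal population with horse-validated antibodies before extraction, or use adherent cells at the same early passage, accepting that culture alters expression. Let's also order PTPRC (CD45) and PECAM1 (CD31) primers to check the composition of whatever we extract.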